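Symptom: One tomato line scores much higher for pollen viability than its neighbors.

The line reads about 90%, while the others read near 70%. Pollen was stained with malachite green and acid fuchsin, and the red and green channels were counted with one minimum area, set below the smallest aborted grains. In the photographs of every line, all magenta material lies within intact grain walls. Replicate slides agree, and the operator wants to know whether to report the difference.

These percentages come from two counts of the same field. The red channel shows every grain, the green channel shows stained cytoplasm, and their ratio estimates the share of grains that are viable.

A high reading can be false when a genotype's viable grains carry small external blobs, probably cytoplasm released during staining. Those add to green without adding to red. Such material needs a higher minimum area in green, just beneath the size of the smallest viable grain.

Here, the magenta material is confined within grain walls in every line. There are no extra stained bodies for a higher minimum to remove, so the shared setting is appropriate.

Action: Keep the settings. Add up the counts over each sample's images, aiming for about 1,000 grains, and compute 100 × green / red. Complete the routine comparison with manual scores for each line, as any new species requires, and assess the difference across replicate plants. Report it as a difference in viability by staining, since germination was not tested.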